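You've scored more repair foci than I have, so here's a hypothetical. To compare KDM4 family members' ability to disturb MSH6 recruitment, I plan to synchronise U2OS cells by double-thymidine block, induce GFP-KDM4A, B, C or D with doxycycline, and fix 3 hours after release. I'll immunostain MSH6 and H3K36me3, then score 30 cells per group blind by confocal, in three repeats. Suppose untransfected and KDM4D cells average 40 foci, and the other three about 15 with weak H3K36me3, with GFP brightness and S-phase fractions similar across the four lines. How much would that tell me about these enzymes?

On its face, that says KDM4A, B and C can disturb MSH6 recruitment and KDM4D cannot under the same conditions. It fits the biochemistry: A to C demethylate both H3K9me3 and H3K36me3, whereas D acts on H3K9me3 and spares H3K36me3, the mark that MSH6 binds through its PWWP domain.

My hesitation would be that doxycycline induction may give far more enzyme than a tumour contains. Could the foci disappear simply because the nucleus is flooded with protein? If so, KDM4D should do it too, since it is equally bright and gets the same induction, yet it leaves all 40 foci. The loss also tracks the expected histone mark, and similar S-phase fractions argue against a cell-cycle explanation. Expression level would matter for a claim about how much this happens in a particular cancer, but you are comparing what the enzymes are able to do, and matched overexpression is a fair test of that.

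So the straightforward reading holds. Provided the three repeats agree, you can conclude that KDM4A, B and C, when overexpressed, each reduce MSH6 foci by roughly 60%, while KDM4D has no detectable effect. With all three near 15, I would treat them as similarly effective in this assay. Loss of H3K36me3 is the likely mechanism, and the split between family members is just what their substrate preferences predict.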